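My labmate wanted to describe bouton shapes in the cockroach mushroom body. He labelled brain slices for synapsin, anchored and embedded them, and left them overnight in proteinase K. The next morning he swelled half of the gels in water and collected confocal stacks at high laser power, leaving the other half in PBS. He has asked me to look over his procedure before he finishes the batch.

He should stain the remaining gels again before swelling them. Processing removes fluorescence and expansion dilutes the remainder some thirtyfold or more, which extra laser power cannot replace. Digested tissue can still bind antibodies, often giving a much stronger signal. After thorough PBS washes, he should repeat the original primary incubation, wash, repeat the secondary, wash and expand, allowing two days at 4 °C per antibody. Because the benefit is known only qualitatively, he should confirm it against a once-stained gel and a control that never received primary.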